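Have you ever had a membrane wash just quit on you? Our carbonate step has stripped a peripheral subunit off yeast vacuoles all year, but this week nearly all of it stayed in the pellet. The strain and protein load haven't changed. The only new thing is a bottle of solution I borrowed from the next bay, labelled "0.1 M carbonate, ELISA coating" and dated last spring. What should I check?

The borrowed bottle is almost certainly the problem. ELISA coating buffer is normally a carbonate and bicarbonate mixture at about pH 9.6, whereas stripping uses plain sodium carbonate at about pH 11.5. Both get labelled 0.1 M carbonate, but it's the high pH that releases peripheral proteins, and many stay put at 9.6. Months of absorbing carbon dioxide may have lowered it further.

1. Check the bottle with a pH meter calibrated with the pH 10 standard. A reading around 10 or below is enough to explain your result.
2. Make fresh solution by dissolving 0.53 g of anhydrous sodium carbonate in water to 50 mL, or 1.43 g if yours is the decahydrate. It should read roughly 11.3 to 11.6 without adjustment. Check it at room temperature, then chill it tightly capped.
3. Split one vacuole preparation between fresh carbonate, the borrowed solution and your neutral buffer. Resuspend thoroughly, leave on ice for 30 minutes and spin as usual, typically at 100,000 g for 30 to 60 minutes. Start from drained pellets, since leftover buffer pulls the pH down.
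4. Blot equal proportions of supernatant and pellet. Your subunit should come off with fresh carbonate and mostly stay put in the other two, while an integral marker such as Vph1 or Pho8 remains in the pellets.

If fresh carbonate also fails, spot some of the actual extraction mixture on high-range pH paper. If it is below 11, use a larger volume of carbonate. If the pH is right, the subunit may have aggregated in this preparation, so see whether it still pellets after 1% Triton X-100, and repeat with new vacuoles or a frozen batch that worked before.

If you kept this week's pellets cold or frozen and out of sample buffer, you can re-extract them for a quick confirmation, though I'd use a new preparation for a figure. From now on, make the carbonate on the day.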